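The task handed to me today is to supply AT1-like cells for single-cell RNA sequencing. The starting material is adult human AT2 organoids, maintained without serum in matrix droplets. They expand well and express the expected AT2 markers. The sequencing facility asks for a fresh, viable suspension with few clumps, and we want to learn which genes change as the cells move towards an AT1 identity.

Whatever I induce has to come apart alive. Dropping Wnt activators and growth factors while blocking LATS gives strong markers, but can leave tight, vacuolated organoids that break rather than dissociate. Since AGER induction does not need the withdrawal, I will keep the full expansion medium.

After roughly ten days' expansion, I will supplement it with TRULI, initially 10 µM, for a week, feeding every two to three days. Harvest will be in TrypLE at 37°C, with pipetting and inspection at four-minute intervals. I should allow up to half an hour and stop once single cells predominate. Then I will dilute into 10 mL of cold wash medium and pellet for five minutes at 400 × g.

I expect AT2 cells mixed with mostly transitional AGER-positive cells. The viability advantage has not been quantified, and the recipe was established with heregulin-1 in place of EGF. I will therefore pilot our medium, count live AGER-positive singlets per dome, and compare them with intact organoids stained for AGER and SFTPC.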